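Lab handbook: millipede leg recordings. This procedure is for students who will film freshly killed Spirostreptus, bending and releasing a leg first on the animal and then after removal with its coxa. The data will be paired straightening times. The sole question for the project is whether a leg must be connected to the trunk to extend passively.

A hurried write-up might call a recoiling leg “elastic”, although retained fluid could also straighten it. That ambiguity arises when you want the mechanism, which requires isolated joints with open ends. This project asks only whether the trunk is needed, so simple detachment answers it whatever drives the movement.

1. Keep the animal in 1× PBS, so that drying does not alter the joints.
2. Film one bend and release with the leg attached. This provides its own baseline.
3. Detach the leg with the coxa intact. Losing the coxa slows extension to several seconds, which you could mistake for an effect of losing the trunk.
4. Promptly film the same bend at the same joint, so that the times are comparable. Avoid practice bends, as repetition seems to slow these legs after removal.
5. Count frames from release to full extension and divide by the frame rate to get each time. Expect the detached leg to take a fraction of a second.
6. Report that recoil as showing that passive extension does not require the trunk, and finish without further dissection.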